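Picture a yeast control plate with no colonies on it. To measure DNA repair, you divide colonies from a cut plasmid by colonies from an intact one. But in cells short of the helicase Pif1, the intact control can itself fail, probably because it carries telomere repeats. As that count shrinks, apparent repair swells.

Now take splicing arrays, where each exon's change is judged against its whole gene's. Certain paired algorithms stretch the gene's change more than the exon's, probably through a preference for bright probes. Exons in falling genes then seem to be included more often. Both results really describe the yardstick.

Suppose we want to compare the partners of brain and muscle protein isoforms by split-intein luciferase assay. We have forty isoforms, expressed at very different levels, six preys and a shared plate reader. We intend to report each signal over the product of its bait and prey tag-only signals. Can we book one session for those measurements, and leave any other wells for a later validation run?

That schedule commits us to a yardstick before we know its scale, and a wrongly scaled one manufactures differences. The tag-only product stands where the control plate and the gene estimate stood. As it happens, background in this assay can grow only about fivefold when the product grows tenfold. So division overcorrects, and an abundant isoform seems to have lost partners that it still binds.

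The yeast worker changes plasmids and the array analyst changes algorithms, but we can keep our reference and measure its slope. Book enough time to include dozens of presumed non-interacting pairs in the first session, across the whole range of products. Fit log signal to log product for those negatives alone. Then score every isoform pair by its vertical distance above the fit.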